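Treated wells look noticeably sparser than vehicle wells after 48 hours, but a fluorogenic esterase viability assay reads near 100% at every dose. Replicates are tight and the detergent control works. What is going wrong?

Most likely the cells really are fewer, and the readout isn't tracking their number. The detergent control shows that the assay detects complete killing, but not that it can distinguish a full well from a half-full one.

First check how viability is calculated. If it is the percentage of live cells by imaging or flow, or a live/dead ratio, nothing may be wrong. Arrested cells remain esterase positive, and dead ones detach and wash away, so whatever remains scores near 100%. Report live cells per well relative to vehicle instead.

If you read total well fluorescence, suspect saturation. Too many cells or a long incubation can exhaust the substrate, and excessive gain can max out the detector, both giving deceptively tight replicates. Lower the gain, read earlier, and seed so that vehicle wells finish at about 70 to 80% confluence. The next possibility is that treated cells have grown larger and carry more esterase each, which is common after DNA damage or cell cycle arrest and calls for counting instead. Serum esterases can also compress the range, so assay in HBSS or PBS with calcium and magnesium, although low signal in your detergent wells argues against this.

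The quickest way to separate these is to add Hoechst 33342 at about 1 µg/mL for 20 minutes and count nuclei in vehicle and top-dose wells. Alongside, run a twofold dilution series of untreated cells with cell-free blanks, reading every five minutes. A plateau at your vehicle density means saturation, while a linear series with fewer, larger treated cells points to more signal per cell. Include compound without cells to catch autofluorescence.

If you can't count nuclei, fix the same wells straight after the esterase read and stain total protein with sulforhodamine B. This can reveal a drop that esterase activity misses, though it will understate it if the cells have enlarged.

For the next run, look for floaters before washing and count a spare plate at dosing. Finishing below that starting count indicates cell loss, while finishing at or above it is consistent with growth inhibition. If the esterase signal still disagrees, use nuclear counts as your endpoint, even if the assay works well for other compounds.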